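When things that behave differently are merged into one number, a large effect can look like none.

Walking honey bees can spend equal time in ultraviolet and blue light although most enter blue first. Ultraviolet probably keeps its fewer visitors longer, so two real biases add up to apparent indifference.

In yeast two-hybrid tests, colonies signal that two proteins bind. For unknown reasons, some true partners trigger only a small minority of colonies, and pooling these with their silent neighbours makes the binding look doubtful.

**Exercise.**

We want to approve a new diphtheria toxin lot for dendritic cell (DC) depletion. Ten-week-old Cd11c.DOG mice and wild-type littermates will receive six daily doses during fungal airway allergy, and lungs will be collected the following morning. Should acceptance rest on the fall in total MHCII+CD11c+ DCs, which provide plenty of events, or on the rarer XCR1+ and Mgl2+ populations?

**Solution.** The first criterion lumps together cells that need not respond alike. Conventional DCs carry the effect, as the responding colonies do, but their neighbours are far from silent. In this model, CD64+ inflammatory DCs climb above control levels and can cancel the loss, much as long visits offset few entries for the bees. Even CD11b+ counts may hold steady, and a good lot would be rejected.

Choose the second criterion. Use CD26 and CD64 to separate inflammatory DCs from cDC2s, then compare absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s with those in the littermates. Plasmacytoid DCs and alveolar macrophages should fall too. Suspect failed depletion if these populations persist, and accept the lot if they drop, whatever the total does.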